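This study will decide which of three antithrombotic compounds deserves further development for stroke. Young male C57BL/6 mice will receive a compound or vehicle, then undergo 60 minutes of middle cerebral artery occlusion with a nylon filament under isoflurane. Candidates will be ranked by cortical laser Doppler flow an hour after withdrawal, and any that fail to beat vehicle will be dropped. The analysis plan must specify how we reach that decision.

The ranking depends on vehicle mice having a flow deficit. With bare nylon, they recover to roughly 85% of baseline on their own, so strong and useless compounds could score alike and all three could be dropped. We will therefore use collagen-coated filaments, which hold recovery to about a third of baseline.

1. We will heat-blunt 6-0 nylon, dip it repeatedly in 1 mg/ml Chronolog collagen suspension, and air-dry it, aiming for about 5 µg of collagen per filament by weight. Every group will receive these filaments.

2. Because coating roughly doubles infarct volume, we will arrange monitoring, supportive care and humane endpoints for a severe stroke.

3. We will express flow as 100 times the current Doppler signal divided by that animal's baseline signal. Inclusion requires a fall below 20% during occlusion.

4. We will withdraw the filament at 60 minutes and record for another 60.

5. For each compound, we will subtract mean final flow in the vehicle group from that in the treated group, and report the difference with its confidence interval. The deficit is at least partly preventable, since prior inhibition of cathepsin G improves reflow, but each candidate must demonstrate its own effect. The ranking will apply to pretreatment only.

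6. We will examine brains directly for thrombi. Platelet activation by collagen is the likely source of the poor reflow, although a thicker or rougher tip could instead restrict flow through injury, inflammation and swelling. We will call a benefit antithrombotic only if controls have cerebral thrombi and treatment reduces them.

The compound with the largest convincing gain in reflow, accompanied by fewer thrombi, will advance as the lead antithrombotic.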